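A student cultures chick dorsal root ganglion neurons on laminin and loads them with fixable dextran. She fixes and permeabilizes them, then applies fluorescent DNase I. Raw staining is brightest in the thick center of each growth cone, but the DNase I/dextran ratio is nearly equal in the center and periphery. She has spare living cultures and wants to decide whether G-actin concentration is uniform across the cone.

Question 1. Does a flat ratio establish that monomer is uniform?

It does not. Dextran accounts for thickness, but the probe also recognizes pointed ends of filaments and mitochondria. Central mitochondria take up stain while keeping dextran out, which can conceal a peripheral excess of monomer. Evidence that the center carries the greater bias comes from only one cell type, so she must test it in chick.

Question 2. What should she do with the spare cultures?

She should measure the signal that survives extraction of living cells. In each of several cultures, she needs two sister sets of around a dozen cones. One is fixed with formaldehyde before permeabilization. The other is extracted for 3–5 minutes, washed once and only then fixed. The solution contains 1% Triton X-100, 4% PEG 35,000, 100 mM PIPES (pH 6.9), 5 mM each of EGTA and MgCl2, and 10 µM each of taxol and phalloidin, at an osmolarity suited to chick neurons. Both sets receive 5 µg/mL DNase I, identical imaging and background subtraction.

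She should also compare dextran in the same fixed cone before and after permeabilization, since only uneven loss distorts the comparison.

Question 3. How does she reach a conclusion?

In fixed-first cones, she masks negligible dextran and computes R = DNase I/dextran, then E = R(periphery)/R(center). Each region's f is its mean extracted DNase I intensity divided by its mean fixed-first intensity. Dextran is omitted because extracted cells have lost it.

If f is greater centrally, her E of about 1 probably hides peripheral enrichment. If f is greater peripherally, E is probably too high. She reports E and f, and may add R × (1 − f), bootstrapped over both sets. That estimate is unvalidated and requires complete monomer loss with other sites intact. Any turnover-dependent gradient should flatten after six minutes in 500 nM jasplakinolide. None of these values measures absolute concentration or readiness to polymerize.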